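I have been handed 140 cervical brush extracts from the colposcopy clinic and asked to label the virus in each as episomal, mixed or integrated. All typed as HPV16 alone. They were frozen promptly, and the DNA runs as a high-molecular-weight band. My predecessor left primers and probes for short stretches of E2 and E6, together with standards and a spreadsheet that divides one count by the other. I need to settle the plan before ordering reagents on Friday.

What would make that E2 count fall? Only a break or deletion that interrupts its little amplicon. If the circle opened in E1, L2 or L1 and left that stretch intact, my spreadsheet would say episomal. I could lose about a quarter of the integrations that way. Adding a few more short sites would still leave most of the region unwatched, so I need continuous coverage.

1. I will order HPV16-specific primers and hydrolysis probes for five amplicons of about 1–2 kb, covering E1, E2, E4/E5, L2 and L1 with minimal gaps. The reference goes in E6/E7, which is usually retained. It must be similarly long, or ordinary fragmentation will resemble integration.
2. I will run each separately with its own standard curve, lengthen the extension step and verify efficiency.
3. For each sample, I will divide every tile's copies by the E6/E7 copies and keep the smallest ratio, R. An average would let four intact tiles hide one broken tile.
4. My provisional calls will be presumed episomal above 0.9, mixed from 0.1 to 0.9, and integrated below 0.1. I will repeatedly measure intact controls handled like the samples, and lower the upper cutoff if they fall under it.
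5. I will calculate copies per cell as 2 × E6/E7 copies ÷ copies of a single-copy human gene. Negative calls above roughly 40 copies per cell get a flag, because abundant episomes can mask an integrant.
6. I will send a subset for junction sequencing and check that the breakpoints match the depleted tiles. Ligation-mediated PCR also misses junctions, so a disagreement calls for fresh DNA, a repeat and another restriction enzyme before I reject my call.

My report should say that full-length tandem integrants can still appear episomal, that deleted episomes can appear integrated, and that a negative result does not rule out precancer.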